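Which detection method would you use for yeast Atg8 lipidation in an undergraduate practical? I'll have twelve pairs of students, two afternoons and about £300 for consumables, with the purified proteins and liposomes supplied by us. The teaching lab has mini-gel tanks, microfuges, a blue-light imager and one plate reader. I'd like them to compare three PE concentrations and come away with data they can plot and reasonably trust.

I'd use urea SDS-PAGE with a Coomassie stain. Atg8–PE runs below free Atg8 on a 15% gel containing 6 M urea, and taking the lower band as a fraction of both makes the result forgiving of uneven loading. Hand-cast gels and a ready-made stain should fit within £300.

On the first afternoon, have each pair test 10, 30 and 50% DOPE at 1 mM total lipid, holding PI at 20% and balancing with PC. Start with 10 µM Atg8 (glycine exposed), 1 µM each of Atg7 and Atg3, 1 mM MgATP and 0.5 mM DTT at 30 °C. Sampling at 10, 30 and 60 minutes, plus one control without ATP, fills a ten-well gel, or use fifteen wells to fit a ladder. Freeze the samples in loading buffer.

On the second, load 1–2 µg of Atg8 per lane, run, stain and photograph on a white light box for ImageJ. Pooling the class gives twelve replicates per point.

If you'd prefer the blue-light imager, SYPRO Orange is quick and more sensitive, but check the price and background first. I'd skip the plate reader, which needs labelled protein and creates a queue.

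Rehearse with the same batches to check that the three compositions give distinct results, and keep those samples as spares. Cast the gels no more than a day ahead, and don't refrigerate them, as the urea can crystallise.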